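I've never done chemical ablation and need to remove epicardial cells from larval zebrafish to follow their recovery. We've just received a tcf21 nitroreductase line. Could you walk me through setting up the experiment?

Start with 10 mM metronidazole for 24 hours from 3 dpf, which nitroreductase converts into a toxin inside expressing cells. Check your enzyme version first, because NTR 2.0 needs only about 0.1 to 1 mM.

1. Outcross carriers, raise embryos at 28°C, and select larvae with similar heart fluorescence. Epicardial coverage is still developing, so start at 4 dpf if it looks sparse.
2. Set up treated transgenics, vehicle transgenics and treated nontransgenic siblings, with about 20 per group in 20 mL. Image the hearts beforehand.
3. Dissolve fresh metronidazole at 1.71 mg/mL in E3 with 0.2% DMSO, shaking thoroughly. Wear gloves and collect it as chemical waste.
4. Incubate under foil. In your pilot, compare 5 and 10 mM for 24 and 48 hours, renewing daily.
5. Rinse three times and transfer to clean dishes.
6. Count epicardial cells in confocal stacks at washout and daily for three or four days, housing larvae individually. Loss can continue for a day. Feed from 5 dpf and check that your animal approval covers these ages.

Choose the mildest treatment that removes most cells while preserving circulation. If ablation is weak or nontransgenics get sick, try 2 mM ronidazole.

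Watch for jaw defects and oedema, since tcf21 is also expressed in pharyngeal and kidney tissues. If every effective bath damages these, injecting metronidazole into the caudal vein, which drains to the heart, may favour cardiac ablation. That is uncertain for epicardium and for NTR 2.0, so compare fluorescence in all three tissues with vehicle-injected siblings.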